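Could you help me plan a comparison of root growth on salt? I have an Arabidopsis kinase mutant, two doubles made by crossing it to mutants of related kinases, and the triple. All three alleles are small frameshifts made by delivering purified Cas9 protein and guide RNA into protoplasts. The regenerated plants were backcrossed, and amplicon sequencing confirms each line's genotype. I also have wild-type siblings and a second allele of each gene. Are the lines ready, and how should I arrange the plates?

Yes, go ahead. A shared allele calls for structural checks in every line when it is a T-DNA insertion, because a stock can hide different integration-associated rearrangements behind identical PCR bands. Your alleles were made with protein and RNA, so there is no T-DNA locus, and you have read the edits in each line. Your usual genotyping is appropriate.

Use seed from parents grown and harvested together. Germinate it on standard medium, then transfer seedlings of the same age to control and salt plates. Put every genotype, including the wild-type siblings, on each plate in random order. Mark the root tips at transfer and measure new growth after a fixed interval, with the labels concealed. Use several plates per treatment and repeat on at least three occasions.

Fit genotype, salt and their interaction, accounting for plate and run. The interaction tells you whether a mutant responds differently to salt, beyond any difference on control medium. Compare each double with the single, and the triple with each double, adjusting for multiple tests. Confirm the main result with your second alleles as you normally would.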